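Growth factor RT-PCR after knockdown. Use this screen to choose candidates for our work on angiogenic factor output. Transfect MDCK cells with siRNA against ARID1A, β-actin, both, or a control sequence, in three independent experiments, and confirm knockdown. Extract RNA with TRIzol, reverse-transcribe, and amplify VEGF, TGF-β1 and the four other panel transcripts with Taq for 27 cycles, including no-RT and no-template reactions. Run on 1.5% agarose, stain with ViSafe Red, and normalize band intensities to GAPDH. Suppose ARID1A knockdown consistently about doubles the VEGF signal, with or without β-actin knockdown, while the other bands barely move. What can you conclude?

These bands measure transcripts at a PCR endpoint, whereas the project concerns secreted factors. VEGF is also regulated during translation, some isoforms stay bound to matrix, and TGF-β1 is released in latent form, so a doubled band need not mean doubled output. Could that change which candidate we choose? Translation or secretion would have to fall enough to cancel the rise. Nothing here suggests that, and transcript abundance is a major control on VEGF production. The screen only has to nominate factors for protein measurement, and a consistent rise across three independent experiments is enough for that.

At 27 cycles, any approach to plateau would tend to compress differences, so twofold is approximate, and the flat bands rank those factors lower without proving that their output is unchanged. Random loading differences are unlikely to favour both ARID1A knockdown groups every time while sparing five other transcripts.

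With knockdown confirmed and the no-RT and no-template lanes clean, conclude that ARID1A depletion raises VEGF mRNA in MDCK cells, with no evident change in the rest of the panel. The similar rise in the double knockdown indicates that this degree of β-actin depletion neither blocks nor noticeably enhances the effect.

Take VEGF forward as the lead candidate, and measure it in conditioned medium with a canine-reactive ELISA, normalized to cell number.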